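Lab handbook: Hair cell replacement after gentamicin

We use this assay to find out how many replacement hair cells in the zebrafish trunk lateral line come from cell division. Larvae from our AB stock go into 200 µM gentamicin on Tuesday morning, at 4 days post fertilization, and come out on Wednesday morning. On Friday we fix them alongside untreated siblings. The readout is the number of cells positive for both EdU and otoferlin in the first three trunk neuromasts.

1. Add 500 µM EdU on Tuesday, together with the gentamicin. Precursors probably replicate their DNA during the exposure, so starting on Wednesday can miss the entire increase in labeled hair cells.
2. Give untreated siblings EdU for those same 24 hours, because normal growth also produces labeled cells.
3. Rinse on Wednesday and leave the larvae in plain medium for 48 hours so that labeled precursors can differentiate.
4. Confirm that treated larvae exceed controls in labeling. Evidence against a Wednesday start is thin, and an extra pair of dishes labeled then lets you check it.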